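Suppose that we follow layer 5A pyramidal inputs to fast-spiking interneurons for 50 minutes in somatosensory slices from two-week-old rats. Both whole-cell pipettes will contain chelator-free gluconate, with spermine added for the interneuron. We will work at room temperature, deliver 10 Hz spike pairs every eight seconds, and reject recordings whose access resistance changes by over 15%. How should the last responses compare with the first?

Deteriorating electrical access is the familiar concern, but the rejection rule covers it. Less conspicuous is that obtaining the signal means altering both cells that generate it. Whatever makes a living process measurable may also change it. Anaesthetising zebrafish embryos to hold them still, for example, silences one heat shock reporter during mild warming, probably by stopping the muscle activity that induces it.

Our counterpart to the anaesthetic is pipette solution. Spermine guards against postsynaptic polyamine loss, but the pyramidal cell is being washed out too, so we could mistake an altered synapse for a protected one.

At this connection, presynaptic dialysis appears to increase release despite the absence of chelator. The responsible factor is unknown. Expect first responses to nearly double over 20–30 minutes, with fewer failures and a paired-pulse ratio sliding from roughly two-thirds to under half. Layer 2/3 inputs don't drift, so related synapses are poor guides. Verify the source by replacing one partner at a time, holding the other for at least 45 minutes. Only a new pyramidal cell should restart the rise. Report early and plateau values separately, timed from its break-in.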